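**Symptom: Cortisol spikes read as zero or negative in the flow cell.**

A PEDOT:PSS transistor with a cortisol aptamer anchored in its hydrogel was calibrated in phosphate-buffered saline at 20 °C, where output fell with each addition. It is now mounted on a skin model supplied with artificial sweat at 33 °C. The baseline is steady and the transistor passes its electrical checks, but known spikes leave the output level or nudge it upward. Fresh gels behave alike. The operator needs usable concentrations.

**Likely cause:** The calibration was made at a different temperature. Cortisol is neutral, and the device detects it through reshaping of the DNA layer. That layer acts as a charged capacitor, with C = εA/t for permittivity ε, area A and thickness t. Compaction lowers the output and extension raises it. Because temperature changes the unbound conformation, one aptamer can compact, extend or bind without moving. Replacing the gel or taking another baseline will not restore the old curve.

**Remedy:**

1. Titrate in artificial sweat at 20, 25, 30, 33, 35 and 37 °C. Repeat in saline at 20 and 33 °C to separate temperature effects from medium effects.
2. Begin each run from a stable baseline and allow about 15 minutes per ascending concentration. Include triplicates and a nonbinding control strand. Use the same device when comparing amplitudes.
3. Record each output change S with its sign. For each condition, fit S = Smax·c/(K + c), where c is concentration, Smax is the positive or negative limiting response, and K is the apparent dissociation constant.
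4. Locate any temperatures where the response disappears. A reproducible upward curve at 33 °C is perfectly usable. If 33 °C lies in or beside a silent range, hold the cell at another temperature or screen other aptamers likewise. Abandon this one only if no practical temperature gives a signal.
5. Calculate unknowns below saturation as c = K·S/(Smax − S), taking parameters exclusively from the final operating temperature and fluid.

**Confirmation:** Nonfaradaic impedance spectroscopy should show gel capacitance increasing where output decreases, and the converse. Where there is no signal, check binding by titration calorimetry at several temperatures. An enthalpy that hardly varies with temperature points to little rearrangement.

**Caution:** Evidence for this behavior is limited to cortisol aptamers in saline on one platform. Map each sequence and medium yourself, and do not estimate layer thickness from amplitude.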